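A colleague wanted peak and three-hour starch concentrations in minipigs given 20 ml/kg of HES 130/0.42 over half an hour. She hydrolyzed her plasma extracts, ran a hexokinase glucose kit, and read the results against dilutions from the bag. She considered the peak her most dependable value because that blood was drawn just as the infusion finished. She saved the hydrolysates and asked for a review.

The peak needs remeasuring too. Your kit sees only unsubstituted glucose, and circulating starch becomes more heavily substituted than the starch in the bag. Most of that change happens during the infusion, so prompt sampling cannot avoid it. Reassay the saved hydrolysates and standards with o-toluidine, which also detects substituted glucose, and report those concentrations. Expect them to be roughly 15–30% higher at both times, though evidence is too limited to use that as a correction factor. Check assay agreement in freshly spiked, ice-cold blank plasma, never in the peak sample.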